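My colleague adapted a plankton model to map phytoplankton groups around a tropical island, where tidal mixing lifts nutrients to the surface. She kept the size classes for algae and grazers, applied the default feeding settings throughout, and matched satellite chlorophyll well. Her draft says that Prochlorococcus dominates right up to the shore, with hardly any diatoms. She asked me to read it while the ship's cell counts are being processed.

Published now, the map could present a grazing assumption as island ecology. Her defaults give every grazer the same low-prey refuge, which can favor tiny cells over diatoms without spoiling chlorophyll. I recommended a rerun with individual thresholds of 0.012·V^0.27 mmol C/m³, where V is grazer volume in µm³. She should subtract each threshold from that grazer's total preference-weighted food and calculate ingestion from any positive remainder. Small grazers then keep Prochlorococcus in check. Because the scaling remains provisional, group biomass from the ship's counts should decide between the two maps.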